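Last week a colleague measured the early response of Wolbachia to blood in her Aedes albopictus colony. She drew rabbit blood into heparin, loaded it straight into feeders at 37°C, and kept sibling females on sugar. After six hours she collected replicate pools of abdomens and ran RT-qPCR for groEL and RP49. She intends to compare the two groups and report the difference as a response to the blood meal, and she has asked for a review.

Her comparison is sound. A matched unheated group becomes necessary when the serum or plasma has been heat-inactivated, typically at 56°C, because that treatment can hide responses to blood. Her blood went directly from the rabbit to feeders at body temperature, so she already has the unheated meal. She should calculate 2^−ΔCt for each pool, where ΔCt is groEL Ct minus RP49 Ct, and report blood versus sugar with a confidence interval. Her methods should state the anticoagulant and sampling time as usual. No additional feeding group is needed.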